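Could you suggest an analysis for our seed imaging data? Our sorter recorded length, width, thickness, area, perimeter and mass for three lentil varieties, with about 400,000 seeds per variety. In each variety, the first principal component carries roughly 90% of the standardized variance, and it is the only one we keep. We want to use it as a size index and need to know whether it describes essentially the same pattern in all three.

Loadings estimated from a single group carry that group's sampling noise, and when several components are retained, rotation can mix shared patterns with specific ones. In those conditions, separate PCAs often fall below a congruence of .95 despite exact sharing. The remedy then is to fit the groups jointly and see how much fit is lost by requiring identical loadings.

You, however, have 400,000 seeds per variety determining one dominant axis. Its sampling error will be negligible, and there is nothing to rotate. The ordinary comparison will serve you well.

1. Standardize the six measurements within each variety and run three PCAs.
2. Take the first loading vector from each, setting its sign so that mass loads positively.
3. For each pair of vectors a and b, calculate Tucker's congruence, Σab/√(Σa²·Σb²).
4. If all three values reach .95, report essentially the same size pattern.

If a pair falls short, take that difference seriously and look at which measurements load differently before adopting one index.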